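An intervention that is too intense or too long damages the system it was meant to probe. Using bright light to switch off inhibitory neurons, for example, can lastingly destabilise mouse cortex. Later trials then describe a disturbed circuit, possibly understating the neurons' role in hearing.

Duration matters as well. A fragment that displaces a Golgi scaffold protein is tolerated briefly by cultured sensory neurons, but kills some over days, possibly through build-up. Their absent axons are mistaken for a specific failure of regrowth.

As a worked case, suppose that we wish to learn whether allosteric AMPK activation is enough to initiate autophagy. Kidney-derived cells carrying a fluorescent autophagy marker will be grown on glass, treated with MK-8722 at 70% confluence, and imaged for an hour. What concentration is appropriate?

Concentration, like brightness or expression time, can be raised until injury contributes to the result. The structures at risk here are mitochondria, whose impairment can elevate AMP and stimulate AMPK indirectly. Stress-driven autophagy would then make allostery seem sufficient. Cells can remain alive despite impaired respiration, so a survival count is inadequate.

In kidney-derived cells, MK-8722 already acts partly through AMP at 2.5 µM. Work upward from 0.1 µM in the imaging medium, and settle on the first dose that strongly phosphorylates ACC and raptor, probably around 1 µM or less. Phosphorylation of AMPK at Thr172 should stay near baseline. If it rises, step down or measure respiration before proceeding.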